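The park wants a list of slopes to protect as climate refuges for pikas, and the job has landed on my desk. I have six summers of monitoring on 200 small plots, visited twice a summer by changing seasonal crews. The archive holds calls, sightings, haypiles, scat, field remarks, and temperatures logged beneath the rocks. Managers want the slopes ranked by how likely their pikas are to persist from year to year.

Persistence depends on which plots were really occupied each year. If leftover scat is called fresh, I miss a loss. If a call drifts into an empty plot, I invent an arrival and then a disappearance. Counting every record would tend to exaggerate turnover and could blur the temperature effect behind my ranking. Separating signs won't help much unless I also let them be wrong.

First, I'll fix grading rules and apply them to each remark. Confident sightings, mucus-bound fresh scat, and fresh scat with a fresh haypile on the same visit count as confirmation. Calls, hay alone, and other fresh scat stay ambiguous. Scat therefore supplies both grades. Old material and calls not clearly within the plot become zeros.

Second, I'll build a binary record for every plot, visit, sign, and grade.

Third, each plot gets one hidden occupancy state z per summer. Initial occupancy depends on habitat. Afterward, the probability of occupancy is z·φ + (1−z)·γ, using the previous summer's z, where γ is colonization and φ is persistence. Logit(φ) depends on temperature.

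Fourth comes the essential piece. Each record type s follows y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true rate p_s and false rate f_s. Confirmations have f_s = 0, forcing z = 1. Those plots reveal how often ambiguous signs appear where pikas really live, which lets me estimate the errors elsewhere. I'll keep detection covariates few, perhaps date for calls and protocol changes for scat.

Fifth, I'll fit by MCMC, check each sign against posterior simulations, and report overall true and false detection as 1−∏(1−p_s) and 1−∏(1−f_s).

Finally, I'll rank slopes by φ, with intervals, and repeat with pooled signs, with no false detections, and without the judgment-based scat-plus-haypile rule. If confirmations are sparse, I'll simplify and try other priors. I have no known occupancy to validate against, so I'll flag slopes whose ranks shift.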